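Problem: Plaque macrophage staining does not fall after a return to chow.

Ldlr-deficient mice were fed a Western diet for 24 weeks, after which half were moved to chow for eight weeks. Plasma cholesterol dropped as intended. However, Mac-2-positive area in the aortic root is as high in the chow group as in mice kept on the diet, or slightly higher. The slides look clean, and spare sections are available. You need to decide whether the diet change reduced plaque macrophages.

Most people first retitrate the antibody or have a blinded colleague score more slides. Neither will reveal macrophages that lack the antigen. Mac-2 is galectin-3, which can be absent from most macrophages in an old, untreated plaque. Cholesterol withdrawal, like statin treatment, raises the proportion carrying it. A shrinking population can thus give a steady or even rising signal.

Use the spare sections as follows.

1. Stain for CD68 and base the comparison of macrophage content on that. This is the step that answers your question.
2. Add galectin-3 and a nuclear stain to the same slides, or use adjacent sections. Score whole plaques in three to five sections from every animal.
3. Divide the number of cells bearing both markers by the number bearing CD68. Present this fraction, f, for each animal as a separate phenotype result.
4. See whether f explains the puzzle. The chow-to-Western macrophage ratio should approximate the Mac-2 ratio × f(Western)/f(chow). If, for example, f were 0.3 on the Western diet and 0.6 on chow, identical Mac-2 staining would imply half as many macrophages on chow. The calculation mixes areas with counts, so use it only to corroborate CD68.
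5. Look for cells positive for both CD68 and smooth muscle actin. Smooth muscle cells can switch CD68 on and actin off, so only lineage tracing settles their origin.
6. Before calling the plaques more stable, measure their collagen, smooth muscle and necrotic core.

Do not take f from the literature. The size of the shift is poorly established and may differ with your antibody, threshold and vessel.

If the spare sections prove unusable, label the graph "Mac-2-positive area" and explain that total macrophage content remains unknown. Your data would fit either no effect or fewer macrophages with a larger share expressing galectin-3.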